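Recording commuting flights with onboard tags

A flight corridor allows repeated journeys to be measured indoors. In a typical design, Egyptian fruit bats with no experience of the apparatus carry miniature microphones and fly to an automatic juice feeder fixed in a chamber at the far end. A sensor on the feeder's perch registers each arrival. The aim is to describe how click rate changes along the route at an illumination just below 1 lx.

Investigators usually train animals under the conditions of measurement, but here that can prevent the task from being learned. These bats can reach a known feeder in light too faint for most beginners to master its location. The likely reason is that they map the space visually and later draw on memory.

Training should therefore have two stages. First, illuminate the apparatus to roughly 28 lx, with the feeder in its permanent, marked position and inaccessible juice elsewhere as an odor control. After the bats discover the reward in free flight, run trials from varied starting points, allowing three minutes of rest after each landing, until each animal succeeds on 80% of trials on two successive days. Second, reduce the light to the measurement level, preserve the layout, and train to the same criterion for as long as each individual needs. Credit arrivals that follow circling, but list direct arrivals separately.

Support for this approach is limited, so confirm transfer in the first few animals. It is unsuitable when the question is how routes are learned without vision.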